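A hasty reader of a low-resolution map of the protein 14-3-3 would assume that its groove holds the phosphorylated peptide fused to it for that purpose. Yet the occupant can be the connecting linker, running backwards, probably because the kinase used in preparation phosphorylated a serine there as well.

An oxygenase assay can deceive in a related way. The customary iron supplement can turn a peroxide product into an isomer, probably by splitting its oxygen–oxygen bond, so that the enzyme is credited with the wrong reaction. Each method has done more chemistry than its user requested.

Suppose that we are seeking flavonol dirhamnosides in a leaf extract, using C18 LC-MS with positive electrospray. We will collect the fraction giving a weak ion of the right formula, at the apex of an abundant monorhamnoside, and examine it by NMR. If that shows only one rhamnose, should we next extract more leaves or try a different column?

Both options presume that the ion represents something in the leaf, although it is seen only after energetic treatment of a labile compound. The source corresponds to the kinase or iron, the monorhamnoside to their unintended target, and the heavier ion perhaps to the misleading product. If so, we would be trying to isolate something created inside the detector. Whereas linker serines or added iron can be omitted, ionisation is indispensable, so we must test it.

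With bacterial mono-rhamnolipids, electrospray can apparently add a rhamnose, giving weak, coeluting di-rhamnolipid ions that even enter molecular networks. For flavonols this is only a suspicion, and NMR could have missed a real trace. Before harvesting again, inject an authentic, pure monorhamnoside at a similar concentration, and run the fraction on a second column. An artifact should arise from the standard and follow the monorhamnoside on both columns. Do not assume that the heavier ion is the parent, and scale up only if it gains a peak of its own.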